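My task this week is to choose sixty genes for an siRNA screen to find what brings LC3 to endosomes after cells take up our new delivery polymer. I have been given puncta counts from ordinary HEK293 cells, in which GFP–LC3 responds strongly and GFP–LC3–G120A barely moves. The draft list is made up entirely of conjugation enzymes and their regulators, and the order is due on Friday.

That list assumes recruitment needs lipidation, which these counts cannot establish. Endogenous lipidated LC3 might be keeping G120A off the endosomes. Evidence for such masking is sparse, but it could misdirect the whole screen.

Before ordering, I'll test each reporter in parental cells and verified ATG5 knockouts, subtracting each combination's vehicle count from its polymer count. If both reach endosomes in knockouts, I'll shift the list toward LC3-binding proteins. If neither does, although the endosomes still form, the draft stands.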